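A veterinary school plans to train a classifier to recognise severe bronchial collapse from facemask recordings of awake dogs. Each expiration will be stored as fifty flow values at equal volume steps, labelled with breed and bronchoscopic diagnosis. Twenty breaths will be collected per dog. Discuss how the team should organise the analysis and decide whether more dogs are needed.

Model answer. The inputs are sampled by accumulated quantity. Such sampling gives many points to fast stages and few to slow ones, whatever their duration.

Here, most of an affected dog's expiratory time could be represented by the last few values. The classifier would be handicapped, and the team might blame sample size or conclude that quiet breathing holds no signal.

They should fix the representation before recruiting further. Severe collapse can cause rapid early exhalation and a long low-flow tail without scooping, so flow and remaining volume must be stored against time. Useful inputs are the fraction of expiration after flow falls below 25% of peak, and the area under the remaining-volume curve divided by tidal volume times expiratory time. The team should take medians of five to ten steady breaths, test on held-out dogs, and recruit more if performance is still rising with training size.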